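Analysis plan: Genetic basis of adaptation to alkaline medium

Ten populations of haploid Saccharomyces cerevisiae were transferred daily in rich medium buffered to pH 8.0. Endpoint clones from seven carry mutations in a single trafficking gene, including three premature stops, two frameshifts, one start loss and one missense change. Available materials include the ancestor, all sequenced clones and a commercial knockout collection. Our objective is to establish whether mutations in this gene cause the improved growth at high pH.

**Strains.** We will install the missense change, the start loss and one premature stop individually at the ancestral locus, with no other sequence changes. These strains take priority. Apparently inactivating mutations may preserve some function, so a knockout could impair alkaline growth even if the evolved alleles improve it. The collection knockout and its own parent will serve only as comparators.

**Assay.** All strains will be spotted in tenfold dilutions beside the ancestor and evolved clones, on the pH 8.0 selection medium and on standard medium. Related stresses and pathway reporters will not count toward the decision, since agreement there can conceal opposite responses to the selection.

**Interpretation.** An allele will be judged sufficient if its reconstruction matches its evolved clone. We will describe it as equivalent to a deletion only if the two also match at pH 8.0. Poor knockout growth will not eliminate the candidate.

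**Independent check.** After backcrossing, we will sequence pools of about twenty tolerant and twenty sensitive spore clones. Causal or tightly linked variants should approach 100% and 0% of reads respectively, with unlinked passengers near 50%.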